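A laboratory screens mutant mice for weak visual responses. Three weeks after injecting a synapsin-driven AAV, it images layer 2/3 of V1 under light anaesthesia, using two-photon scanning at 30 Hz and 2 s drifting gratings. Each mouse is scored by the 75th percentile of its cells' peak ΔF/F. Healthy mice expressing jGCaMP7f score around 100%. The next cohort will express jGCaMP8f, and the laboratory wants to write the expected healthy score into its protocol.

**1. What score should the protocol predict?**

It should predict about 40%. Multiply the old benchmark by the ratio of new to old indicator under matching conditions. Relative to jGCaMP7f, this is roughly 0.4 for jGCaMP8f, 0.85 for jGCaMP8m and 1.9 for jGCaMP8s. Keep the analysis, cell inclusion and trial count unchanged.

**2. Why does the score fall when jGCaMP8f responds more strongly to one spike?**

A grating evokes a train of spikes. Faster decay and a more linear response probably reduce build-up during that train, and brief peaks fall between frames taken 33 ms apart. Single-spike sensitivity therefore predicts the wrong direction. Even a cautiously lowered expectation of 80% would make healthy mice look impaired.

**3. Can the prediction serve as a pass mark?**

No, because it is an approximate centre based on limited evidence and says nothing about variation between mice. Image healthy jGCaMP8f controls, calculate one score per animal, and derive limits from those scores. Remeasure the ratio if the stimulus, frame rate or preparation changes.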